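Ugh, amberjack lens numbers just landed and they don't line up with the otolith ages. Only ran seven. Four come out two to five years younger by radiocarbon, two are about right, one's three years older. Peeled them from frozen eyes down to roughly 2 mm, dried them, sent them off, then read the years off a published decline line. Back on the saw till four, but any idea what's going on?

Much of this is probably the method's limited resolution. The decline is only about 2 to 3‰ a year, so analytical error and natural scatter can easily move a date three years either way. Your lean toward younger ages could be real, but seven fish can't establish it.

After four, plot lens Δ14C against otolith hatch year with the line's 95% prediction band. If the points are inside, you have no demonstrated conflict. If several fall below, check these in order.

1. The line may not suit your fish. Lens carbon comes from diet, and nursery waters vary. Even a tightly fitting line can sit above what local fish record, making radiocarbon ages too young. Check the line's source material, region and final year, then test for an offset with lenses from local young-of-year.

2. The counts may be high, since amberjack sections are hard to read. Get a blind second reading, watching for checks and the first annulus.

3. The cores may contain other carbon. A centred 2 mm core should be first-year tissue, but thawed lenses can peel unevenly. Low values in the heaviest cores suggest later layers, while low values in the lightest suggest contamination. Either way, repeat with the other eye if you have it, using clean tools and baked foil.

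If it's still unclear, submit otolith cores from two mismatched fish and one that agreed. Matching lens and otolith values would point back to the counts or the line.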